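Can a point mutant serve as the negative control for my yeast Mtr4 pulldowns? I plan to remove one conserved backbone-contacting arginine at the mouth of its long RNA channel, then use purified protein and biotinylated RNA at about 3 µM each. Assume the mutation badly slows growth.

My first bet would be a nearly normal band. UPF1 R843C has strong effects in cells, yet its isolated helicase domain can pull down almost like wild type with micromolar reagents. The remaining contacts might compensate, or the assay might conceal much weaker binding. Findings vary from lab to lab, so compare your mutant with wild-type Mtr4 and RNA-free beads in your own buffer, normalising to input. Any statement about affinity needs a measured Kd. Adopt the mutant as your negative only if it comes down no better than it does on bare beads.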